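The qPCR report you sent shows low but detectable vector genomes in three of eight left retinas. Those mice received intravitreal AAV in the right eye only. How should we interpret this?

I'd treat these as unconfirmed traces of vector DNA. The likeliest explanation is carryover during dissection or extraction, because injected retinas contain so much vector that a tiny transfer registers. Real spread is also plausible, since small amounts can reach the circulation or travel along the visual pathway after intravitreal dosing. Neither necessarily means the left retinas express the transgene.

First, compare the three values with the assay's quantification limit. Late signals in only some replicates should be reported as detected but not quantifiable. Then check the extraction blanks, no-template controls and processing order. Positive blanks, or positives handled directly after strong right-eye samples, favour contamination.

The quickest follow-up is to rerun those DNA samples away from the right-eye samples, alongside naive retina. Disappearance suggests plate contamination or borderline copy numbers, while persistence leaves both earlier carryover and real spread possible. Higher liver or spleen levels in the same mice would support systemic leakage. If expression matters, use RT-qPCR with DNase treatment and no-RT controls, or in situ hybridisation.

If levels are orders of magnitude below the injected eyes, the left eyes are probably still reasonable efficacy controls, though check your conclusions with and without those mice. Next time, collect left eyes first with separate instruments and include vehicle-only animals.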